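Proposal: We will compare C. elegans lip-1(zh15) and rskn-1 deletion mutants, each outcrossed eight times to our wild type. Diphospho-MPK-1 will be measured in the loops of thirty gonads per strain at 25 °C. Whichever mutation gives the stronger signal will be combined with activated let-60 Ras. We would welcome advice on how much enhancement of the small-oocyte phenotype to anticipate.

Review: Background mutations would ordinarily be my first question, but eight outcrosses make them unlikely. More troubling is that the winner is chosen at one stage and expected to perform at a later one. A preliminary test cannot see failures that lie beyond it, so its verdict tends to be generous. Gel-embedded stem cells can appear healthy the day after thawing and decline afterwards, probably through delayed damage from overly quick freezing.

Loop brightness is the preliminary test here, and an effect on oocyte growth is the performance. The applicants risk choosing a supposed enhancer that delivers less output than wild type.

Indeed, if rskn-1 wins, they should anticipate suppression. Its loss raises loop diphospho-MPK-1, yet counteracts activated Ras and aggravates weak mpk-1, although the evidence gives a direction only. Small oocytes in Ras mutants are ascribed to precocious activation in early pachytene, which this plan never examines. For lip-1 I can offer no forecast, because laboratories report reduced, normal or elevated staining with this same allele, for unknown reasons.

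I recommend dropping the selection step. Prelabel and pool the genotypes with wild type, and score early pachytene, midpachytene, loop and proximal oocytes on one slide. Take both mutations into activated let-60 and weak mpk-1, and assign direction from oocyte size at 20 and 25 °C.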